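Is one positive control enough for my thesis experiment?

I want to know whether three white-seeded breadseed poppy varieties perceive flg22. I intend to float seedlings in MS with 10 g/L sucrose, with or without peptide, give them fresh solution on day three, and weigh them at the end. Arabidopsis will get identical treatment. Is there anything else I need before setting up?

Best answer: You need different treatment conditions. With sucrose and a solution change, most poppy varieties show no clear inhibition even though they perceive flg22. Your Arabidopsis would still be stunted, which proves only that the peptide works.

Leave out the sucrose and cancel the day-three change. Responsive poppies then reliably come out about a quarter lighter than controls. Nobody has established which of those two changes does the work, so adopt both.

After 2–5 days on solid MS with vitamins and 1% sucrose (16-hour days, 23–25 °C), put the seedlings in 24-well plates. Each well gets 500 µL of sugar-free liquid MS with vitamins and either 5 µM flg22 or water. Weigh at least eight per treatment after 5–7 days, compare within each variety, and run an independent repeat.

If a variety still shows nothing, test its reactive oxygen burst using Amplex Red on seedling roots or luminol on adult leaf discs. Call it insensitive in your thesis only if that also fails with active peptide.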